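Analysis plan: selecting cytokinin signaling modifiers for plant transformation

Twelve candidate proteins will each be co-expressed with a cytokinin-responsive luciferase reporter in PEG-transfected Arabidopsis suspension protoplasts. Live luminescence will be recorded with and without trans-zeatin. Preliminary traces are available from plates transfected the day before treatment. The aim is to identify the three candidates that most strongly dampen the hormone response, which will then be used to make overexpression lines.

Ranking will use only plates that receive luciferin about 6 hours after transfection and hormone one hour later. The preliminary plates will be repeated. Overnight expression raises background, probably through accumulated luciferase, and can conceal most induction while endogenous genes remain responsive. Little range would be left for detecting inhibition, and baseline correction would not restore it.

Because this timing derives from one culture, a pilot will compare 4-, 6- and 8-hour rests with overnight. The schedule will be adjusted if another rest separates hormone from mock better relative to replicate variation.

Total DNA will be equalized with empty vector. Each transfection will supply at least four wells per condition, containing 200 µM D-luciferin and read every 5 minutes. Paired wells must agree during the hour before 1 µM trans-zeatin or mock is added.

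Post-treatment curves will be integrated over a common window of up to 10 hours. Candidates will be ranked by how far they reduce treated-minus-mock area relative to empty vector, with treated/mock ratios reported alongside.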